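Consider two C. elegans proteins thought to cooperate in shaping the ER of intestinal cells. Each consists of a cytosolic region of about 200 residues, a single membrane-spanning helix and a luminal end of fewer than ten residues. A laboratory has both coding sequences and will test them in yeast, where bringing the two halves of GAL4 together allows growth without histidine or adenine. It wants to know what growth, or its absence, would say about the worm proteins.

Keep both proteins full-length, through their native stops, and fuse the GAL4 halves to their N-termini. This follows from what a colony requires: the fusions must be expressed, associate and reach the reporter genes.

Removing a tail anchor is meant to improve access to the reporters. Yet association may depend on that same region, as an interface or a means of alignment, and better access cannot compensate for lost binding. A negative from soluble fragments is therefore ambiguous. Nor is removal always needed, since anchored ER fusions can activate reporters selectively. The amino end is the place for GAL4 because it faces the cytosol and leaves the tail undisturbed.

To isolate the anchor's contribution, also stop each protein before its helix. Two forms of two proteins in two orientations give 2 × 2 × 2 = 8 pairings, each scored on both selections. Helices may associate nonspecifically, so add an unrelated ER tail-anchored partner as well as empty vectors.

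Given negative controls and expressed deletions, growth only with anchors shows that the signal needs that region. Deletion also alters location, so direct contact remains unproven. The supporting evidence is narrow and from plants, so check by co-localization and reciprocal co-immunoprecipitation in worms.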